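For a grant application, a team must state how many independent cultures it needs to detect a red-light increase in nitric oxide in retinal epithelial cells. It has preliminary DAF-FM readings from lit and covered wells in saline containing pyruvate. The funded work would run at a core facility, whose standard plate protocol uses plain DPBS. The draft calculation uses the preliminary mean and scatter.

Begin with what generates a reading. At a fixed time, a sham supplied with fuel f gives fluorescence B(f), and an exposed well gives B(f) × [1 + r(f)]. Therefore:

100 × (exposed − sham)/sham = 100 × r(f).

Normalizing cancels the baseline, but the response r still depends on fuel. Rough planning values are +0.15 for pyruvate, zero for no substrate and −0.2 for succinate an hour after exposure.

For 80% power at two-sided 5% significance, each group needs approximately

n = 16 × [c(f)/r(f)]²,

where c is the between-culture standard deviation divided by the sham mean. As r approaches zero, n grows without limit. In plain DPBS, there may be no increase for any number of cultures to detect.

The team should therefore specify DPBS with 8 mM sodium pyruvate. Because those planning values reflect just one line, wavelength and probe, it should pilot pyruvate, no substrate and any proposed alternative at the facility, each with same-plate shams. It should then take c, r and the predicted direction from the buffer it will actually use.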